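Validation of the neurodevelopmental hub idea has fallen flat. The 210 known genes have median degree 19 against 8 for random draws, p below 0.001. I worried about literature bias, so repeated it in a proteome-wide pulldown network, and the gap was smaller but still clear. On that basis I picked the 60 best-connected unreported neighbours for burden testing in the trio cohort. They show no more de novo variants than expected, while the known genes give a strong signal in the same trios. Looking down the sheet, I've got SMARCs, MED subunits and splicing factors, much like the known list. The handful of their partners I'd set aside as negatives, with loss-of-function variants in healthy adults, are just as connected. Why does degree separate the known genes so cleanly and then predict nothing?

Degree is most likely marking the genes' functions, especially membership of large nuclear complexes. BAF, Mediator and the spliceosome contain many neurodevelopmental genes, and pulldowns give their subunits many partners whether or not losing one copy matters. Your equally connected negatives point that way, though they are only a handful. Changing networks reduced literature bias but kept this confounder, and choosing well-connected neighbours selected for it again.

To check, redraw the null from non-disease genes with the same mix of broad GO processes, excluding electronic and interaction-derived annotations. Because genes carry several terms, start from a random set and keep swaps that bring its term counts closer to your list's, until the match stops improving. Repeat for 1,000 sets. Then also match on complex membership and size, expression and coding length, or compare known genes with other subunits of the same complexes. If the gap vanishes, those features are enough to account for it.

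Limited power could also contribute, because the genes with the strongest signal have largely been found already, perhaps partly in your trios. Look at the confidence interval on the observed to expected ratio for the 60. With only a few damaging variants expected, you haven't excluded modest enrichment.

For the next round, rank on dosage sensitivity, using LOEUF or s_het, plus fetal brain expression, and keep complex membership as supporting evidence. Test protein-truncating and damaging missense variants separately, since some subunits cause disease mainly through missense changes, and use synonymous variants to check calibration. Fix the list before looking at counts. If the cohort is too small, test it in published trio data, excluding overlapping samples.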